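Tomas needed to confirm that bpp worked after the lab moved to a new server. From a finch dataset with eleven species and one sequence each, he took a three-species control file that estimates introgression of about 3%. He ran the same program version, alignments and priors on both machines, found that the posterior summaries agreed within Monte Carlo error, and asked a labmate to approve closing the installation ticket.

If Tomas were claiming that these finches interbred, this would be too little. Weak introgression inferred from single sequences can change verdict with the species and other events included, so he would need to vary both and run all eleven. His only claim, though, is that two machines give the same answer to the same input. That holds whether or not the event is real, and a small, quick model suits the purpose. He should record the version, control file and comparison, then close the ticket.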